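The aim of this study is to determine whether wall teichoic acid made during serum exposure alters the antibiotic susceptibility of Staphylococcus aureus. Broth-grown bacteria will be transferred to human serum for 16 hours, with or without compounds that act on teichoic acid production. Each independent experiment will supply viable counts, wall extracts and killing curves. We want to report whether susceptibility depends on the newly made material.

These data arise from cells that keep adding wall material after division has stopped, with teichoic acid roughly doubling. A treated sample contains its original polymer plus whatever the drug failed to prevent. Neither broth potency nor position in the pathway predicts that second amount. Export inhibition with targocil can leave a clear excess even at 128 µg/ml, whereas TarO inhibition can remove the rise.

We will accordingly compare targocil with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, each alone, in a single serum batch. Extracts from equal numbers of cells will undergo native gel electrophoresis with alcian blue staining and an enzymatic D-alanine assay.

Our first endpoint is the residual rise, (inhibitor − broth)/(serum − broth), for each assay. Killing curves, all obtained in serum, will be interpreted only for sublethal treatments scoring near zero. Other treatments will be labeled incomplete blocks and adjusted. Attribution also requires concordant TarO inhibitors and a peptidoglycan measurement.

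Evidence for this drug ranking is limited, so our own extracts will decide which treatments qualify.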